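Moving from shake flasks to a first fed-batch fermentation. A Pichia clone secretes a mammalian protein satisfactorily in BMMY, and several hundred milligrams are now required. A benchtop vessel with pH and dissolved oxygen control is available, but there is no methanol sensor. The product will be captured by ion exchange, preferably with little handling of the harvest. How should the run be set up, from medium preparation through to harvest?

I'd run a glycerol batch, a short glycerol feed and a methanol-limited induction in half-strength basal salts. Limiting methanol removes the need for a sensor, and lower salt simplifies capture. Two liters in a 5 L vessel should suffice if the titer reaches 200 to 300 mg/L.

Autoclave the salts with 40 g/L glycerol. Once cool, adjust to pH 5 with ammonium hydroxide, which also supplies nitrogen, and add 4.35 mL/L filter-sterilized PTM1. If you cut the salts to one fifth, include about 5 g/L ammonium chloride before adjusting the pH, allowing for roughly 12 mS/cm of extra conductivity. Less phosphoric acid takes up less ammonia, and pH control may not maintain that small reserve. Without the supplement, proteolysis can destroy the product between samples, possibly because the cells run short of nitrogen.

Inoculate with 5 to 10% of an overnight BMGY culture. Run at 30 °C and 1 vvm, holding dissolved oxygen at 30% with agitation and extra oxygen if needed. Use antifoam sparingly, as it fouls filters.

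When oxygen spikes at around 18 to 24 hours, feed 50% glycerol at 15 mL/h per starting liter for about four hours, aiming for 180 to 200 g/L wet weight. Include 12 mL/L PTM1 in both this and the methanol. Stop, wait for another spike, and shift to 25 °C and pH 6 to match your BMMY pH. Some salt haze is normal.

Start methanol at 1 to 3 mL/L/h. Once the cells adapt, usually in two to four hours, ramp over about 12 hours to 6 to 9 for Mut-plus, or stay at 2 to 3 for Mut-slow. Pause the feed a few times daily: oxygen should rise within about a minute, more slowly for Mut-slow. Otherwise, let the methanol clear and restart lower. Reduce the feed if oxygen won't stay above 20%.

Even at half strength, check ammonium every few hours from the glycerol feed onward in this first run, and supplement early if it heads toward depletion. Sample twice daily for reducing gels and harvest when intact product plateaus, typically at 48 to 96 hours. If clipping appears, add 1% casamino acids or harvest earlier.

Chill, centrifuge, adjust to binding pH and then filter, since pH changes can precipitate phosphates. If the protein tolerates pH 5, test direct loading on Capto MMC, eluting with higher pH and salt. Conventional SP usually needs dilution to 5 to 8 mS/cm, while an acidic protein destined for Q is best diafiltered first.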